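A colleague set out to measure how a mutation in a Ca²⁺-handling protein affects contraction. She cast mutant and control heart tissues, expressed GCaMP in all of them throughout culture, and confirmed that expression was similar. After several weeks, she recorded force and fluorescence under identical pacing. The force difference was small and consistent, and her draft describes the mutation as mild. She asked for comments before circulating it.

Measure force in untransduced tissues before calling this mutation mild, and report 1 − (mean mutant force / mean control force) from those. Weeks of Ca²⁺ binding by GCaMP can partly treat diseased tissue while weakening healthy tissue, so even perfectly matched expression could conceal much of a deficit. This does not necessarily happen with every mutation. To find out, grow empty-vector and sensor arms of both genotypes from the same batches and compare their force ratios. Meanwhile, the draft should say that its estimate applies to sensor-expressing tissues and may be substantially low.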